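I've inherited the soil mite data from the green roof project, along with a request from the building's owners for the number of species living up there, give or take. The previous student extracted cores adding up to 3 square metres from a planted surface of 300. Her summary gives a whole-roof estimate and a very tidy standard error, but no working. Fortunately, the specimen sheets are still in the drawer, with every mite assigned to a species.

Before reusing her error, I should compare it with √(0.69α), where α is the logseries diversity parameter. A match would suggest Fisher's variance, whose ceiling is α ln 2 however much of the roof goes unexamined. From a hundredth of the surface, I'd expect the true standard error to be three to five times that size.

So I'll rebuild it from the sheets, counting s species and n mites and testing the logseries fit. I get α from s = α ln(1 + n/α). Using a = 3 and A = 300, I then need ω = aα/n and the total S = α ln(1 + A/ω).

The species we missed number U = S − s. With x = a/(a + ω) and X = A/(A + ω), my variance is approximately U + (U/α − X + x)² × α/(s/α − x). This covers both chance in the missed species and my uncertain fit.

The owners will get S ± 1.96 standard errors. I'll explain that it assumes a logseries over the whole roof and leaves out patchiness, which matters for mites.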